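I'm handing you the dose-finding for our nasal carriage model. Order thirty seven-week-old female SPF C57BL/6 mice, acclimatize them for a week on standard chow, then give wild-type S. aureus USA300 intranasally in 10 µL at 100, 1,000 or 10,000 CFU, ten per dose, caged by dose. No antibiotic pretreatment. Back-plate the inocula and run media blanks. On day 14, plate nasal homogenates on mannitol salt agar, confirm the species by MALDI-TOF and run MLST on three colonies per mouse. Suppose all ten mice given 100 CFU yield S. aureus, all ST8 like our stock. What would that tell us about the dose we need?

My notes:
I need to know how often 100 CFU establishes carriage in a mouse, but what I will score is whether any ST8 S. aureus is in its nose two weeks later. Ten out of ten would be surprising, since mice with intact flora are usually hard to colonize with human isolates, even at far larger doses. What else could fill those plates?

A dilution mistake would show in the back-plates, and dirty reagents in the blanks. Mannitol salt agar also grows ordinary mouse staphylococci, but MALDI-TOF separates those. Some of the 10 µL may be swallowed, which would only lower the nasal dose. None of these explains the result.

Sharing between cagemates is harder to dismiss. One successful carrier could seed the others through grooming and bedding, and by day 14 they would look just like mice colonized by my pipette. Ten positives might therefore represent two or three successes, one per cage. That weakens any estimate of the rate, although it still requires the low dose to have worked somewhere.

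What worries me most is that it need not have worked at all. SPF status often does not exclude S. aureus, and breeding colonies can carry it persistently, passing it from mother to pup. Nobody samples these mice before dosing, and every animal gets bacteria. An ST8 match makes a resident strain less likely, but seven housekeeping genes identify a widespread lineage, not our stock. Three colonies per mouse cannot improve that resolution. A resident ST8, or USA300 carried over from the higher-dose cages, could give complete positivity whatever the 100 CFU did.

I would read this result as ST8 carriage with the required dose still unknown, and I am confident of that limit, although prior colonization is only a risk. I will run the titration with two changes: culture nares and feces during acclimatization, enrolling only negative cages, and house mice singly, with vehicle-dosed animals handled alongside, so that each positive counts independently.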